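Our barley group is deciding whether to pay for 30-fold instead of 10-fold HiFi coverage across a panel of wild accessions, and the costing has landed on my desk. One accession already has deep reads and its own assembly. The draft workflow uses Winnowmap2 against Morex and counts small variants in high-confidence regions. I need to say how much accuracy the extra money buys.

More coverage might buy more errors. Wild barley carries sequence that Morex lacks, whose reads can align confidently within trusted regions and hurt accuracy more than polyploidy does. I'll simulate both depths from the assembly, then repeat the calling using only reads with most of their bases from one-to-one regions. If precision improves and the depth penalty vanishes, the reference needs attention first.

I also expect minimap2 to beat Winnowmap2 on F1 here, despite their matching in humans. Few plants underpin that expectation, so I'll check both against assembly-derived truth.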